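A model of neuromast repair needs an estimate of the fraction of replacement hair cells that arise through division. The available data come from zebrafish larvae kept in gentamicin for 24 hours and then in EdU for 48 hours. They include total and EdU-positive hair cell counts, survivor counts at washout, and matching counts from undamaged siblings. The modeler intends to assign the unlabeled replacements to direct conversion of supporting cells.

Let B count replacements whose precursors finished DNA replication before washout, A those whose precursors replicated afterward, and C direct conversions. The desired fraction is (A + B)/(A + B + C), but these data give A/(A + B + C).

Proliferation peaks roughly 12 to 21 hours after injury, so B may dominate and masquerade as conversion. Capturing B requires EdU during damage. Repeat with 500 µM EdU alongside 200 µM gentamicin for 24 hours, then chase for 48 hours in plain medium, including EdU-only controls. Because B's size is inferred from kinetics, also label across both periods before fitting the fraction.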